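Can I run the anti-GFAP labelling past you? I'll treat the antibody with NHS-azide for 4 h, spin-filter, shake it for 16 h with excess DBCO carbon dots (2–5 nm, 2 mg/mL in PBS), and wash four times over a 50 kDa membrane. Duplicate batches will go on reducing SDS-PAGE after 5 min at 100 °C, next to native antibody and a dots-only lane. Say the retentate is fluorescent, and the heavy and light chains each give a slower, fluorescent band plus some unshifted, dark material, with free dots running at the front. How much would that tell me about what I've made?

The dots can finish the reaction clicked to antibody, adsorbed to it, or free. A 50 kDa membrane retains the first two and may hold back larger or aggregated free dots, so a fluorescent retentate alone says little.

The gel is more discriminating. Boiling in SDS with reductant unfolds the antibody, separates its chains and should release adsorbed dots to run at the front, as in the dots-only lane. For adsorption to explain the result, dots would have to stay on both unfolded chains through boiling and electrophoresis, giving distinct shifted bands. That is unlikely for small, water-dispersible particles.

DBCO could also react with cysteines exposed during reduction, but that reaction is comparatively slow, and the large excess of reductant in typical thiol-based sample buffer competes for it. Sixteen hours with azide is much the likelier route. An azide-free antibody carried through the procedure would formally test both alternatives.

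The unshifted, dark material represents chains without a dot. Since each antibody separates into four chains, these can come from labelled antibodies, and their share is not the share of unlabelled IgG.

The result is therefore good evidence for a covalent antibody–dot conjugate, with labelling on both heavy and light chains and some chains unmodified. Any fluorescence at the front of the conjugate lanes indicates leftover free or loosely bound dots. The gel does not give an exact number of dots per antibody or show that GFAP binding survives, which needs a known positive sample.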